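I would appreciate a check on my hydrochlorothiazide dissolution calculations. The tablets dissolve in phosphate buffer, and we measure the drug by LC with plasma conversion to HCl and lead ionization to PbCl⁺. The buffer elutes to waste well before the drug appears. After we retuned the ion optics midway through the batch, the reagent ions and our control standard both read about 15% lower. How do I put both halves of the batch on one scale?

The usual fix is to normalize to the reagent ions, which overcorrects if phosphorus enters the plasma with the analyte, probably because the resulting PbH₂PO₄⁺ still reacts with HCl. Your phosphate goes to waste, however, so that concern does not apply. The retune changed transmission, and your control shows that it affected both signals alike.

Normalize as usual. For every standard and sample, take the PbCl⁺ area over the combined PbOH⁺, PbNO₂⁺ and PbNO₃⁺ intensity. Calibrate on those ratios, and confirm that controls from both halves agree.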